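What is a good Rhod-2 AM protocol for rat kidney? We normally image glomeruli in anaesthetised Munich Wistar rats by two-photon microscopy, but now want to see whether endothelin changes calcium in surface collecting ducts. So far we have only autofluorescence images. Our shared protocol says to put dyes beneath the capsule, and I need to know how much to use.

Deliver it by micropuncture into a distal tubule or the neighbouring interstitium, starting at 100–200 µM and waiting 30 minutes. Subcapsular dye reaches proximal tubules but barely marks collecting ducts, and an anion transport inhibitor does not fix that. This rests on qualitative mouse images, so confirm that your rats' duct cytoplasm outshines uninjected areas.

Once loaded, cells in flowing ducts can flash about threefold unprompted. Film equally long periods before and after endothelin, compare changes in peak rate and average brightness against vehicle-treated rats, and test silent cells with ATP.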